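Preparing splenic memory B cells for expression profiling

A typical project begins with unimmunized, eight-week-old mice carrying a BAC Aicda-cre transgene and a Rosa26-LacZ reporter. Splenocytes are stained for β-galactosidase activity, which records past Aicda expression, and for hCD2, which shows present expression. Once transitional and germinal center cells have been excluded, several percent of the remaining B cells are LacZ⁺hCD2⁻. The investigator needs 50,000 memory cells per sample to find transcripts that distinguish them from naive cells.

Most of these cells may be naive. Cre can act during B-cell development, and removing transitional cells leaves their labeled descendants behind. Because findings differ among laboratories, measure this locally: divide the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells. Given stable labeling and equal survival, the ratio approximates the share due to development.

Then demand a second sign of memory, collecting labeled IgM⁻IgD⁻ cells that stain for IgG or IgA. This sacrifices unswitched memory but protects the bulk profile. Pool spleens to reach the required number.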